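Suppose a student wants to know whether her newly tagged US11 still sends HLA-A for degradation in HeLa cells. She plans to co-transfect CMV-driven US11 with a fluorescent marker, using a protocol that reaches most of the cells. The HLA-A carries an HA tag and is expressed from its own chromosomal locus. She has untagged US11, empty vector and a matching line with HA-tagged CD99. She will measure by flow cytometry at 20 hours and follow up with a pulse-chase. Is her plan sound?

Before we answer, recall when this sort of assay misleads us. If MHC class I is supplied on a plasmid under the strong CMV promoter, it can stay largely stable in HeLa cells even though US11 binds it. Perhaps the degradation machinery is overloaded, or perhaps US11 is outnumbered. In that design, we would lower the substrate dose before believing a negative result.

Now look at where her HLA-A comes from. The cell makes it from its own gene, so there is no substrate plasmid pushing it into excess. Her CMV promoter drives the effector, and that is a suitable choice when the question is whether degradation occurs. She has nothing to dilute or reclone.

So let us walk through the experiment. First, she transfects both lines with tagged US11, untagged US11 or empty vector, keeping the marker and total DNA constant. Untagged US11 tells her whether the assay is working that day.

Second, at 20 hours, she gates on marker-positive cells and subtracts background from the HA signal. She divides the signal with each effector by the signal with empty vector to get the fraction remaining.

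Third, she divides the fraction for HLA-A by the fraction for CD99. That corrects for general effects on a membrane protein carrying the same tag.

Fourth, she labels cells for 30 minutes, chases for 0 and 45 minutes, and immunoprecipitates the HLA-A. Why bother? Molecules that reached the surface earlier can keep the staining steady while newly made ones are being destroyed. Faster loss of label with tagged US11 than with empty vector tells her that the construct is active.

She is not ranking substrates, so the chance that abundant effector hides selectivity does not affect her question. The plan is sound, and she should run it as written.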